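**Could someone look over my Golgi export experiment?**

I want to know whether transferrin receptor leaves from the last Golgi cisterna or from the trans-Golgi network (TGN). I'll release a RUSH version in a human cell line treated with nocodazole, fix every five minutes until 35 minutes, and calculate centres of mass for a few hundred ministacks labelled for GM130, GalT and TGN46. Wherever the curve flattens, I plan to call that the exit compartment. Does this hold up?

**Best answer:** Each point on your curve is an intensity-weighted average of all the receptor in a ministack. One pool at the trans-Golgi can give the same value as two pools on either side, however many ministacks you measure.

In cultured human cells, the curve can flatten at GalT even though cargo reaches the TGN later, so your rule could wrongly suggest bypass. The cause is open. Continued ER export may sustain a cis pool that offsets a TGN pool, or much cargo may leave from the trans cisterna while a slower remainder travels on. I would do the following.

1. Extend the chase to 60 minutes at 37 °C. This is the cheapest and most useful change.

2. Express position along the stack axis as (cargo − GM130) / (TGN46 − GM130), and mark GalT on the same scale.

3. Check the behaviour in your line. Late TGN46 overlap is known in HeLa-M ministacks, but results differ between labs. Release with cycloheximide and fix at 25, 40, 60 and 90 minutes. Measure position and remaining ER and Golgi intensity, because late images show only receptor that hasn't left. Look for movement past GalT while the Golgi signal is still substantial.

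4. As your conclusion concerns the route, do immuno-EM at 25 and 40 minutes. Cut 50-nm cryosections, and label the receptor with 10 nm gold and GM130 with 5 nm gold. Count particles in every cisterna and the morphologically identified TGN across more than 15 stacks. It is more work and won't identify budding sites, but it can find TGN cargo that fluorescence misses.

Then let the outcome decide. If substantial receptor passes GalT, keep the longer chase and don't claim bypass. If it stays at GalT after the ER and cis pools drain, test for trans-Golgi exit by immuno-EM under matched conditions. If the ER never drains, or just a faint remnant reaches TGN46, report the route as unresolved.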